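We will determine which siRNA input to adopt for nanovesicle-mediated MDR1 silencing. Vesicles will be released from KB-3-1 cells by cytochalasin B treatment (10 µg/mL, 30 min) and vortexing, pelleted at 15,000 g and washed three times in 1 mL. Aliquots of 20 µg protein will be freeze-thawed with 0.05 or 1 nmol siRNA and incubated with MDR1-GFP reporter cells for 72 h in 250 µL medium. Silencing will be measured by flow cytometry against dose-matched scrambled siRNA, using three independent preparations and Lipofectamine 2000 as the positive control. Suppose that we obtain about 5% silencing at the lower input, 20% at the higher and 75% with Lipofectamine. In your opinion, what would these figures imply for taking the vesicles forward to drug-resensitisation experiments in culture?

Let's convert the inputs first: 0.05 and 1 nmol in 250 µL are 200 nM and 4 µM, assuming everything goes into the well. Twenty times more siRNA buys us only 20% silencing, while Lipofectamine shows that the sequence and reporter can reach 75%.

What else differs between those arms? Only the vesicles bring cytochalasin B, and scrambled controls wouldn't cancel an inhibition of delivery, since they have no silencing to lose. But we start at about 20 µM, and three washes at roughly twentyfold each leave a few nanomolar. Even allowing substantial membrane retention, we should be below the near-micromolar levels that disturb actin, and the drug acts reversibly. For the vesicles themselves to mask good delivery, they would have to disable most RNA interference, and we have no reason to expect that. Their general effects on fluorescence should cancel against the scrambled preparation.

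Free siRNA doesn't cancel, however. Unless we remove it, some of the effect at 4 µM could be independent of vesicles. Naked siRNA enters cells poorly, so that share is probably small, and it would only make the carrier look worse.

We should read these figures as inefficient functional delivery. The 5% is negligible, and 20% leaves about four-fifths of expression, probably too much for convincing resensitisation. The 1 nmol input is the better benchmark, but we shouldn't advance either yet. We should first improve loading and endosomal escape, including a naked-siRNA control, and use Lipofectamine to establish how much knockdown shifts drug sensitivity.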